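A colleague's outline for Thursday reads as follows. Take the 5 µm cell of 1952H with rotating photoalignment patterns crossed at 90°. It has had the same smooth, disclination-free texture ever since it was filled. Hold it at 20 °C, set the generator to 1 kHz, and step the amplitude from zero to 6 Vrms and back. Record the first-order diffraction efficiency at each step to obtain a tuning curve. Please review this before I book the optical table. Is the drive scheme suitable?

This cell has never held a disclination network, and that settles the choice of drive. Your fixed frequency is suitable.

Cells of this construction do cause trouble when someone tries to erase an existing square grid. Direct low-frequency drive stands the director upright, yet the grid can partly reappear after switch-off. For that job, one sweeps down through the crossover, holds below it, switches off and inspects the relaxed cell. You have no grid to erase, and ordinary low-frequency tuning of such a cell needs no sweep.

At 20 °C, the crossover of 1952H is 1.74 kHz, so 1 kHz is on the correct side for tilting the director toward the field. Keep the temperature steady as you propose, since the crossover moves with it. Let the diffracted signal settle at each amplitude, and record the incident power so that you can calculate efficiency consistently on the way up and down.

Book the table and run the voltage steps at 1 kHz as written.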